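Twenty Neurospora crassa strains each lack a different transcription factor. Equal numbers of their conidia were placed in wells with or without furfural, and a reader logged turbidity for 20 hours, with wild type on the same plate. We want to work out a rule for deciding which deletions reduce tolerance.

A conidium germinates, begins growing, then extends hyphae for days. Overnight turbidity covers only the beginning, so a later defect could leave it unchanged. This explanation is unproven, but deletions can appear normal in liquid and sensitive on agar. It follows that every strain needs both formats, including a strong dose near 60 mM, with germination, lag and extension scored apart.

For extension, dividing treated by untreated radial growth rate gives R, which cancels general slowness. Then S = R(mutant)/R(wild type) cancels furfural's ordinary effect. Retain strains with S reproducibly below one, or any other reproducible sensitivity.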